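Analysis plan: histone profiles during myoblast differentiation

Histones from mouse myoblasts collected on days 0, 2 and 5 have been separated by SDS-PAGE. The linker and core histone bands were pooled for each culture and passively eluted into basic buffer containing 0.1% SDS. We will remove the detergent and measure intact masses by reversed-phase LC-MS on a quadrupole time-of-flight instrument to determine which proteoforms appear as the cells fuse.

Eluates will receive one-third volume of 100% (w/v) trichloroacetic acid (TCA), giving about 25%, and be centrifuged after 30 minutes on ice. This retains H1 in a pellet that redissolves. Cold acetone will serve only to wash the acidified pellet twice.

Direct acetone precipitation is excluded because, with basic eluates, it can leave H1 undetectable and generate +98 Da satellites, even with chilling or short incubations. Both problems arise before injection, regardless of instrument. Because supporting evidence is limited, processed and unprocessed standards will first be compared for H1 and satellites.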